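In sediment slurries given a ¹³C-labelled substrate, water subsamples sometimes show signs of continued metabolism despite a nominally heavy dose of mercuric chloride. This is practical experience, and the frequency and size of the problem are unknown. The usual approach treats every poisoned vial as a record of the moment of sampling, so any ¹³CO₂ formed during storage is counted as respiration in the incubation.

One untested explanation is that cells stay active at the full dose and respire leftover substrate. The affected vials may instead have received too little mercury, missed it altogether or been poorly mixed.

Either way, keep an independent record. Withdraw 5 ml at each time point, including zero, and immediately freeze 2 ml at −20 °C to measure the remaining substrate by gas chromatography–mass spectrometry. For ¹³CO₂ analysis, seal the other 3 ml in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride, confirming that each vial is dosed and mixed. Cross-checking the two portions costs a second analysis and some data points. It has been used in practice, but has not been compared with poisoning alone.

Exclude and report any vial whose inorganic ¹³C above natural background exceeds the labelled carbon lost from the substrate by more than measurement error. Count every labelled atom, such as twelve per fully labelled sucrose. Failures can still pass this mass balance, because some consumed carbon enters biomass and other products.

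If you store samples, poison replicate vials of live slurry water as usual, then add label. Measure half immediately and half after your longest storage. Store labelled controls alongside: poisoned sterile water and unpoisoned slurry water. If any stored poisoned sample clearly exceeds fresh and sterile ones in ¹³CO₂, preservation is failing, whatever the cause. Verify dosing and mixing, shorten storage, and retest. If only unpoisoned vials gain ¹³CO₂, keep your dose and the frozen aliquots, because occasional failures remain possible. If none gain, repeat with active slurry.

The problem is known from seagrass sediment slurries given labelled sucrose. Other sediments, substrates and preservatives cannot be assumed safe. Poisoning alone is enough when you acidify and measure straight after sampling, or when no labelled organic carbon remains in substrate, products or cells. If vials will be stored with labelled organic carbon still in them, freeze a paired aliquot at every time point.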